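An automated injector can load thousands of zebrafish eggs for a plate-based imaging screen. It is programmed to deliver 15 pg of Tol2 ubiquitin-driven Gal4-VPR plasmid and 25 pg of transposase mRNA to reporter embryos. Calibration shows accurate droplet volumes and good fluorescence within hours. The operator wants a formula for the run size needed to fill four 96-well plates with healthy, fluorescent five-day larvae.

An egg fills a well only if it stays healthy, with probability h, and is then reporter-positive, with conditional probability r. Injecting N eggs yields Nhr larvae on average, so N = 384/(hr), plus a margin.

Calibration cannot supply h, which depends on days of exposure to the driver. For this Gal4-VPR mix, h is essentially zero, so N outgrows even a robot's capacity. Rare survivors probably express little driver. Exchanging Gal4's DNA-binding domain for QF's, while keeping VPR, lets most embryos live. The operator should therefore load QF-VPR and use a QUAS reporter.

To estimate hr, inject 1, 3, 7.5 and 15 pg with transposase, using about 100 eggs per condition over three clutches. Divide healthy, positive day-five larvae by eggs injected. Add transposase-only and frameshifted-driver-plus-transposase groups to separate protein toxicity from delivery damage. This local check matters because the ranking comes from one laboratory.

If an adequately bright dose gave hr = 0.4, N would be 960, or about 1,150 with a margin.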